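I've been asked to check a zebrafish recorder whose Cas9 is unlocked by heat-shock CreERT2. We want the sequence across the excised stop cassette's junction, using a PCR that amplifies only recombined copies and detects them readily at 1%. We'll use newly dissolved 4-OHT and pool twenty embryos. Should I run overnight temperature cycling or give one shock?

Stale drug is the usual concern, but ours will be fresh. A brief treatment can miss many cells, which then get counted as negatives. Small tracer injections do this in mouse cortex, missing early-born neurons that are then misclassified. Likewise, one shock edits only about a fifth of brain barcodes, probably through limited recombination, whereas an early shock plus 16 pulses edits most.

That error needs the missed cells to enter the answer, though. Mine will yield no PCR product, and I'm not estimating a fraction. However many escape, the junction in the others reads the same.

One shock will do. I'll give 35 minutes at 37°C at eight hours, incubate overnight in 10 µM 4-OHT, then amplify and sequence the junction.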